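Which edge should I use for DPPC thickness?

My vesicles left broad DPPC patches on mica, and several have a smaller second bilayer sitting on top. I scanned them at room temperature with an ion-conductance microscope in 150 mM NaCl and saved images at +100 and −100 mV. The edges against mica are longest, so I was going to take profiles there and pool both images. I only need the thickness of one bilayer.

Measure the step from the lower bilayer to the one on top of it. Both surfaces are DPPC, so the pipette hovers equally far above each and the hovering distance drops out.

To confirm this, level and align your images and subtract one from the other. The upper terrace should be indistinguishable from the lower one. Then make a height histogram of those two terraces in each original image and take the peak separation. Expect uncertainty approaching a nanometre.

The long edges are misleading because DPPC is nearly neutral while mica is strongly negative. The pipette stays farthest from neutral surfaces and comes closer to charged ones of either sign. Pooling polarities therefore leaves the mica too low and the bilayer several nanometres too tall. What those edges do give you is charge contrast, which is nearly proportional to h(−100) − h(+100).

If you later need the first layer's height above mica, use atomic force microscopy at about 100 pN, or subtract simulated standoffs and treat that result as an estimate.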